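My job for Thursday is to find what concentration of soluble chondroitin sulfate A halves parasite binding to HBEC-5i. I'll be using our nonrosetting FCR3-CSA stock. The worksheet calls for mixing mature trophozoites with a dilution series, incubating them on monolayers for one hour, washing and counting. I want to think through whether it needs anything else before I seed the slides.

FCR3-CSA doesn't form rosettes, and that settles the timing for me. It is a strong binder, so an hour should give me plenty of attached cells to compete away.

I would hesitate if this were IT/R29. That rosetting line reads near background in the short assay and needs an overnight start from rings, with a gravity wash, to show much binding. Since that doesn't work out equally in every lab, I'd have to run both starts before trusting a negative. But FCR3-CSA shows no clear improvement overnight, so I have no reason to add that comparison.

What I do need is a series wide enough to reach both plateaus, replicate wells, an inhibitor-free reference and a nonbinding control for background. I'll draw all the FCR3-CSA samples from one suspension and treat every slide identically. Then I can plot background-corrected binding against log concentration and fit the halfway point.

I'll time the culture to reach mature trophozoites on Thursday and follow the worksheet as written.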